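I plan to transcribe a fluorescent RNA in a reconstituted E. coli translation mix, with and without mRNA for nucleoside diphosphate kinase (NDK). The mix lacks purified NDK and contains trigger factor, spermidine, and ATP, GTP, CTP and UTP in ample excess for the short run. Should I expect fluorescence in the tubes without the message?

Yes or no could hinge on an input you have omitted but your ingredients might still carry. Where that happens, an untreated sample behaves as though treated, and the input seems to matter less than it does.

In these mixes, trigger factor can bring along host NDK that resists stringent repurification. When CTP must be made from CDP, this masks dependence on the message, so people discard the chaperone, repurify the other proteins and wash the ribosomes.

That problem requires the signal to depend on NDK for its nucleotides. You provide all four triphosphates directly, so transcription has what it needs whether or not any NDK is present. Expect fluorescence in both sets of tubes, with no gain in CTP supply worth noticing from the message. Keep the trigger factor and use your mix as normally prepared.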